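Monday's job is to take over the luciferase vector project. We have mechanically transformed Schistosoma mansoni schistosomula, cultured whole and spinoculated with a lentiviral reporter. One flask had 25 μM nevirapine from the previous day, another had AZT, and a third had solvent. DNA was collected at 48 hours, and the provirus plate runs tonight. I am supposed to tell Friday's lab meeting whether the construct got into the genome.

What would success look like? Probably three similar readings, because these larvae can keep their full provirus signal under antiretrovirals even when sequencing supports integration. Nevirapine's independence from metabolic activation does not rescue the test. The evidence is limited, so a modest drop remains possible.

I need another pair of flasks, one with active, DNase-treated vector and one with the same dose heated for two hours at 65°C. I also need junction sequencing. I will claim integration only if heating leaves background signal and reads show the vector's terminal CA directly against host sequence.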